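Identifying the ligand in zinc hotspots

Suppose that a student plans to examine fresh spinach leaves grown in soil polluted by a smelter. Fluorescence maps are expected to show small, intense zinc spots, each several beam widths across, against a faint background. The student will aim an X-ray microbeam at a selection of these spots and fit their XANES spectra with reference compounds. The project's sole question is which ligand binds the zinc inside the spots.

Microbeam spectra need care when they are used to describe an entire leaf. In zinc-rich spinach, hotspots can resemble zinc histidine while ground tissue is closer to zinc malate, and similar spectra on and off the hotspots do not prove that the leaf is uniform. A claim about the whole leaf therefore normally rests on a bulk spectrum.

This student, however, asks only about the spots. The microbeam measures exactly that zinc, and the form taken by zinc elsewhere cannot alter the answer. A bulk spectrum would simply blend the spots with tissue outside the question. The planned approach is correct, and it proceeds as follows.

First, calibrate the energy scale against zinc foil for both samples and references. The zinc histidine edge lies only about 1 eV below that of zinc malate, so a small offset can distort the fit.

Second, map the leaf while keeping it fresh, and select several hotspots that span the brightness of the features of interest. Note each spot's relative zinc loading, allowing for tissue thickness.

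Third, collect successive scans at each position and compare them before averaging. A progressive change warns of beam damage, and altered scans should be left out.

Fourth, fit every spot with the same standards. Examine the white line, the strong peak just above the edge, as well as the edge position. It is lower and broader for zinc histidine than for zinc malate.

Finally, state the result at the scale on which it was measured, giving each fit with its loading. The student should go ahead with the microbeam alone and report the best-matching ligand as that of the hotspot zinc.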